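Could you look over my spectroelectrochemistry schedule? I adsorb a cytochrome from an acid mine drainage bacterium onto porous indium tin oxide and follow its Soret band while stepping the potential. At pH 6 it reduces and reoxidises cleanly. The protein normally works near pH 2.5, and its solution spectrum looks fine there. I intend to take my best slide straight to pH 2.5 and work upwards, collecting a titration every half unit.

Keep that slide at pH 6 and finish your essential measurements first. A protein can tolerate acid in solution yet be permanently inactivated at the same pH on an electrode, so starting at 2.5 could spoil every later titration.

Approach the limit in half units, using a fresh slide for each pH. Measure the reduced-minus-oxidised absorbance at pH 6, at the test pH, and at pH 6 again. Divide the final difference by the initial one, and compare that recovery with a slide given identical buffer changes at pH 6. Use this potential-driven difference because a slide can stay coloured while its protein no longer responds.

If the response collapses and stays lost, retire the slide and fit no midpoint to the remnant. Check the dissolved protein by circular dichroism, and see whether added salt restores the film's response. Intact solution spectra alongside retained but unresponsive heme implicate the surface.

Structural change on the surface is the probable cause of such losses, but the evidence is narrow, and your cytochrome may cope well. Let recovery define its range on this oxide, and test again if you change the coating.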